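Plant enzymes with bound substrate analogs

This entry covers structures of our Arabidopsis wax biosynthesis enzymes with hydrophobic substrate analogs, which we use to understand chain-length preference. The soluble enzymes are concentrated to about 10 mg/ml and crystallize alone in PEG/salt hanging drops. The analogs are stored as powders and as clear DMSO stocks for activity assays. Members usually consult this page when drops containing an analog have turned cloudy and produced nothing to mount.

Recording "complex does not crystallize" may blame the protein for a solvent failure. Diluted DMSO can let the analog precipitate heavily enough to prevent growth.

1. Replace the stock solvent before cutting the dose, since less analog can mean lower occupancy. Use 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Micelles probably keep the analog dispersed after dilution.
2. Dissolve the powder in this mixture at 10 mM, so that a small addition suffices.
3. Add 0.2 µl to 1 µl enzyme plus 1 µl reservoir, giving about 0.9 mM analog. Equilibrate over the enzyme's normal reservoir.
4. Run DMSO drops in parallel, because the recipe has little evidence behind it and may not suit your enzyme.
5. For each solvent, leave out enzyme from one drop and analog from another. Cloudiness in the first implicates analog solubility, and in the second, the enzyme's tolerance of the mixture.
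6. Inspect an omit map, because crystals can grow with empty sites.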